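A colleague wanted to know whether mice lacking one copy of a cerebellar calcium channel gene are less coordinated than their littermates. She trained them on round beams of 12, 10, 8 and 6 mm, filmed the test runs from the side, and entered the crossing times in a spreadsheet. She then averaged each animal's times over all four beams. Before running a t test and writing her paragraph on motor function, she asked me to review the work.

First, have someone blind to genotype label every filmed trial as a walk, crawl or failure. Walking means paws on top and belly clear. Crawling means dragging the belly or clasping the sides. Falls, jumps and rescues are failures. A mildly impaired mouse can sometimes crawl as quickly as its littermates walk, which her t test would miss.

Next, undo the averaging, since a deficit may show only on intermediate beams or only on the thinnest. At each diameter, divide each mouse's walks by all its attempts, including failures. Compare the numbers of mice that walked most trials using Fisher's exact test, with a threshold of 0.05/4 = 0.0125. Report times and hindlimb slips by style. If mutants crawl more, check weight and wire hanging, then seek confirmation on a horizontal ladder.

Evidence for this masking comes from one line, and labs disagree, so she should compare her own crawled and walked times on the same beam. Her present spreadsheet can tell her only whether speed detectably differs.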